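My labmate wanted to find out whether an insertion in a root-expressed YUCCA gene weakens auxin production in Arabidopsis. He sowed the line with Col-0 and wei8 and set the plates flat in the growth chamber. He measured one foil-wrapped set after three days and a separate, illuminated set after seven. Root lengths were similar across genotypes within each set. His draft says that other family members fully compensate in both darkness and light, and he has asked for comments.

The claim of compensation is premature, because wei8 also looked normal. An assay that misses a known biosynthesis mutant cannot exclude a similar weakness in the insertion line.

Neither set experienced darkness followed by light, and, most importantly, neither stood vertically. The sequence reduces wei8 root length even on flat plates. On vertical ones, it produces pronounced loss of gravitropism and degenerating meristems, despite the related genes being intact.

He should resow all three genotypes together, stratify them and induce germination. The plates should then stand on edge at about 22°C for three days in foil and four in uninterrupted light. From photographs, he should measure length and the ratio of vertical descent to length, then score meristems by propidium iodide staining and confocal imaging.

A parallel flat set would check the orientation effect, which has little independent support so far. Only when wei8 is plainly abnormal does a negative result become informative, and even then a YUCCA mutant might respond differently. A positive result needs rescue or an auxin measurement.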